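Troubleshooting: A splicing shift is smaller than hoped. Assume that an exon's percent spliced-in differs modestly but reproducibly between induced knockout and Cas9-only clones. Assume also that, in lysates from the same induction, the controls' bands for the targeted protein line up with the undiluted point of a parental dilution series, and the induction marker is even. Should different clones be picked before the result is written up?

Replacing controls is worth considering when they make far less protein than the parental line, as induced Cas9-only BCBL-1 clones do with ORF57. The experiment then compares low protein with none and might miss part of the response. Your controls reach the parental level under the assay conditions, so you are already comparing normal protein with none. Other controls would supply the same baseline. Keep these clones and report the modest shift as the effect of the knockout under these conditions.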